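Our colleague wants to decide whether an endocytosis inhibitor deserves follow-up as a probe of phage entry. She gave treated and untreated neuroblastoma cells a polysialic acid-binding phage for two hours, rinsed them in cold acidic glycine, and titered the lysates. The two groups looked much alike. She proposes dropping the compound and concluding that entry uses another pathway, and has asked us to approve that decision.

The decision should wait, because these titers may mostly reflect attachment. An acid rinse can leave this phage on the membrane and harm the cells as well. If both groups retain a large external pool, even a strong block of entry would barely change their totals. Switching to a protease would not settle the matter, since inactivation is incomplete.

She should repeat the comparison using free receptor to compete the phage off. Following two medium rinses, each well needs three successive five-minute treatments with fresh 1 mg/mL polysialic acid in medium at 37 °C, then five PBS washes. Inhibitor or vehicle should remain present during the warm steps, when entry can continue.

Each group needs its own identically processed, unlysed cells. She should subtract their titer from that of the corresponding lysate and compare the differences. A substantial unlysed titer calls for more competitor or extra rounds before any interpretation. Because the method has had little testing across systems, she should also confirm that labeled phage remains only in vesicles. She can then judge the compound.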